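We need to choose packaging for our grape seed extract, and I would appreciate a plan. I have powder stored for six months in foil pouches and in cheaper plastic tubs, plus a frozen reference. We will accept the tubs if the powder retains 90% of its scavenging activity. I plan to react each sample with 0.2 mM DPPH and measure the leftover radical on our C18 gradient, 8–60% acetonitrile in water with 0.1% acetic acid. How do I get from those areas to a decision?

Your decision depends first on having enough DPPH to survive the chromatography. A gradient that starts with so much water reduces the radical to DPPH-H. It could consume all of your 0.2 mM, leaving good and degraded powder with equally empty traces. Even 1 mM is not safe.

1. Remove the acetic acid, which can create extra peaks and spoil the separation of the two forms.
2. Inject methanolic DPPH without extract at 0.5, 1, 1.5, 2, 2.5 and 3 mM, using the gradient and injection volume the samples will get.
3. Integrate the radical at 517 nm and DPPH-H at 330 nm. The latter elutes first and has no 517 nm band.
4. Plot the radical/DPPH-H area ratio against concentration, and select a level where it has flattened, checking that the detector is not saturated. This is the step that matters most. Budget for 2.5 mM, but that guide comes from a single column, and losses vary between runs.
5. To obtain 2.5 mM, combine five volumes of 3 mM DPPH with one of extract. Prepare several dilutions from replicate containers and the reference, plus solvent controls, and incubate each for the same time, such as 50 minutes.
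6. Include flavone as an inactive check. Its peak and the radical peak should be unaffected by mixing.
7. Convert radical areas to concentrations using a calibration that keeps its intercept, and stay within its range. A fixed loss L at concentration C inflates area-based inhibition by C/(C − L), which can be roughly 1.1 even at 2.5 mM.
8. From those concentrations, calculate inhibition as 100 × (control − sample)/control, and interpolate the dose of each powder that gives 50%.
9. Calculate retained activity as 100 × reference dose/stored-powder dose.

Choose the tubs if the confidence interval for their retained activity lies above 90%. If it straddles 90%, test more containers before ordering.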